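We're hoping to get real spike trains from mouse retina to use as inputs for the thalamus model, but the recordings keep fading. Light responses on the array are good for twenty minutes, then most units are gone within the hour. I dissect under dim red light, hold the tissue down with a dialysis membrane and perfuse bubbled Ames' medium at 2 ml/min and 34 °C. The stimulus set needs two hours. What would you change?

My first suspect is oxygen supply, since 2 ml/min is low for retina under a membrane at 34 °C. I'd go to 6 to 8 ml/min, drop to about 32 °C, and use short, gas-tight tubing. Bubble with 95% oxygen and 5% CO2, include 1.9 g/l bicarbonate, and check for pH 7.4 in the chamber. Prewarm the reservoir so that bubbles don't form over the tissue.

Next comes the mounting. Remove the vitreous thoroughly and use the lightest pressure that gives good spikes. If you can get a perforated array, gentle suction improves both contact and oxygenation.

Bleaching is the third candidate, because isolated retina regenerates little pigment. Dark-adapt the mouse for at least two hours, dissect under infrared if possible, and start with dim stimuli.

To separate these, leave one piece in darkness with a dim test flash every five minutes. If it lasts, your stimulus is too bright. If spontaneous firing and responses fade together, suspect perfusion or compression. Shrinking spikes at steady rates suggest lost contact, while healthy spikes without light responses point to the photoreceptors or their synapses.

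If two hours remains out of reach, split the stimuli into interleaved 30 minute blocks with a repeated reference stimulus, and keep spare pieces dark in carbogenated Ames' at room temperature.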